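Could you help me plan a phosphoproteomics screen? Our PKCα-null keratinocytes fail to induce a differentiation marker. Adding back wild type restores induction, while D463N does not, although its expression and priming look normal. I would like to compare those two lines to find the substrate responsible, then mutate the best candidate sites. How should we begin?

Begin by establishing that there is a substrate to find. D463N loses ATP affinity by over three orders of magnitude, so its failure could reflect altered conformation. Add D463H, which is equally inactive but can mimic or exaggerate wild type. Titrate ATP binding, then repeat the marker assay with both mutants, wild type and vector at equal expression. If D463H rescues, prioritize binding partners. If both fail and D463H is regulated normally, screen wild type against D463H. Experience with these alleles differs among labs, so confirm their behavior in your keratinocytes.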